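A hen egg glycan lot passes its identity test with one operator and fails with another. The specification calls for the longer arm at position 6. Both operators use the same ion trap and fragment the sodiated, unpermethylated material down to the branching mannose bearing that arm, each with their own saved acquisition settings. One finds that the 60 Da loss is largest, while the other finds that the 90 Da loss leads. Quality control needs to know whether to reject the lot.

The likely cause is a different cleavage order. For 1→6, expect 60, 90 and 120 Da losses around 5:3.5:1 with the core removed last, and around 4:6:1 with the 3-arm removed last. One shared acceptance pattern therefore makes good material look wrong or mixed.

Have the operators swap orders, starting from the intact glycan. If the patterns swap too, accept the 6-arm identity, although minor isomer contamination remains possible. Reserve 1→3 for a 90 Da loss dominating both others fivefold. These values rest on little evidence, so confirm each route's limits with an authentic standard.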